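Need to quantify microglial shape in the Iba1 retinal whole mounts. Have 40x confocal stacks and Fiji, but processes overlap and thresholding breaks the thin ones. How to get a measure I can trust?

I'd trace a modest sample of cells in 3D with Fiji's SNT plugin, which follows faint processes without thresholding, and use those to validate anything automated.

1. Check your sampling. Aim for about 0.2 to 0.3 µm pixels and 0.5 µm z-steps with an immersion objective, keeping settings constant.
2. Split the stacks into inner and outer plexiform layers, since projecting them together creates much of the overlap.
3. Blind the files and randomly pick about ten complete cells per layer per mouse at matched eccentricities. Choosing only isolated cells biases the result.
4. Trace from the soma, and report total process length, branch points, convex hull area and Sholl profiles at 5 µm steps.
5. For throughput, subtract background, apply Tubeness at a sigma near 0.5 µm, then use hysteresis thresholding, which keeps faint processes connected to bright ones. Skeletonize, prune tiny spurs and run Analyze Skeleton.
6. Compare automated and traced values in both groups, because dimmer Iba1 can masquerade as fewer branches. Run statistics on mouse averages.

If thin processes still break, train a Labkit classifier on images from every group. If cells can't be separated, report skeleton length per field divided by soma count. Favor length over endpoint counts, since every break adds two false endpoints.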